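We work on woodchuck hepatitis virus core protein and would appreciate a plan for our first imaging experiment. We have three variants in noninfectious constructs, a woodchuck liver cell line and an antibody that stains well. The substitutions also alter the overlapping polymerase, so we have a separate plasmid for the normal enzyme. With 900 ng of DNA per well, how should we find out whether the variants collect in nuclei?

The customary choice is equal plasmid masses to ensure complementation, but with human hepatitis B core, abundant polymerase tends to mask nuclear accumulation. Yours may behave similarly. Start under one part polymerase to five parts core, say 100 ng and 800 ng. This ratio is unvalidated in woodchuck cells, so also try 50 ng and none, topping up with empty vector, and use less if nuclear staining rises. Establish where wild type sits, since early or weak expression may leave it nuclear too. Match dose, harvest time and antibody, and compare protein levels by immunoblot.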